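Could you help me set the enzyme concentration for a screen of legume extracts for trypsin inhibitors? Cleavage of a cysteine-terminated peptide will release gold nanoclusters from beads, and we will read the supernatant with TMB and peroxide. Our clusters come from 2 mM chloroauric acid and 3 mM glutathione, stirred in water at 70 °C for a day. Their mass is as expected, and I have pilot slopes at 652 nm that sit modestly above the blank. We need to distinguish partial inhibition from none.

I would improve the reporter first and choose the trypsin concentration afterward. Your mixture is naturally near pH 2, whereas growing the clusters at pH 10 should make them some thirty times more active. A normal mass cannot reveal this shortfall, and compensating with extra trypsin could mask small amounts of inhibitor.

On the first day, dilute 2.00 mL of freshly made 20 mM HAuCl₄ with 14.72 mL of water and swiftly add 3.00 mL of 20 mM reduced glutathione. Now make the essential addition, 280 µL of 1 M NaOH. Do not start heating until the pH reads about 10, adjusting as necessary. Set up 1 mL of your old recipe beside it. Give both 24 hours at 70 °C and 500 rpm, without borohydride or ethanol.

On the second day, hold back a sample of the alkaline batch. Bring the remaining crude material to about 0.5 mM peptide and heat it for 12 more hours at 70 °C. Purify all three preparations separately by three exchanges into phosphate-buffered saline, using 10 kDa filters for 15 minutes at 5,000 × g. Finish with 0.22 µm filtration. Cores should be around 1.7 nm by electron microscopy.

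Next, match the two peptide-free preparations for gold and assay them in TMB with 1 M peroxide near pH 3. Activity is the initial linear slope at 652 nm less the slope without clusters. Dilute if the line bends early. This check matters because the evidence behind the recipe is limited. A weak gain calls for another look at growth pH and a range of NaOH additions.

Last, load the beads and titrate trypsin. Digest in your usual buffer, but acidify the supernatant for color development, since neutral conditions suppress it. Choose the lowest enzyme concentration in the linear range at which half the signal is clearly distinguishable from both the full signal and the blank. Expect the whole assay to improve less than the free clusters do.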